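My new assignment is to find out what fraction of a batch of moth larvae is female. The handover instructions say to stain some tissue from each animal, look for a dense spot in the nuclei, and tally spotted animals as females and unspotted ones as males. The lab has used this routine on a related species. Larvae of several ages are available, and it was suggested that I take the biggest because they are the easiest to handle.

The tally assumes that every female shows her spot, and I don't know that for this species at this age. Bigger nuclei hold more W chromosomes, yet the body they form can become harder to see. In *Lobesia botrana* it goes from distinct in third instars to tiny or absent in fifth instars, then appears as fragments in adults. Some close relatives keep it throughout, so success with another species proves little.

I'll choose larvae near the third instar, give their Malpighian tubules a brief Carnoy fixation, and use 1.5% lactic acetic orcein. First I need to confirm that this moth has a W, and read coded slides from independently sexed animals of the same stage, checking many nuclei each. Only if those females reliably show the body will I write "male" for a blank. Otherwise I'll write "undetermined". Any big larvae I use will get a gonad check.

If unresolved animals remain, my lower limit is females over the total, and my upper limit is females plus unresolved over the total. An even split would not prove my calls right.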